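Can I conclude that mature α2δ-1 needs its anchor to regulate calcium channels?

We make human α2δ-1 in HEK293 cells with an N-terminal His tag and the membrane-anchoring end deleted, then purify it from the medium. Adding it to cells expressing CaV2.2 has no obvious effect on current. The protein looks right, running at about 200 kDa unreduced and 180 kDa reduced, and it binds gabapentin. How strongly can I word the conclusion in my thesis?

Most people would first subtract 180 from 200, assign the difference to δ, and conclude that the protein is mature and lacks only its anchor. However, this kind of secreted construct can show that very shift while being mostly uncleaved. Why it does so is unknown. Your protein may therefore differ from the native subunit in processing as well as anchoring, and your recordings cannot separate the two.

Gabapentin binding does not help, because uncleaved preparations bind it too. Nor will an anti-His blot, since your tag stays with the large band either way. You need to know whether the reduced main species keeps its C-terminus and its mass.

Start by calculating what cleaved protein would lose from your construct. Truncated δ accounts for roughly 11 kDa plus glycans.

Blot reduced and unreduced portions of the batch you recorded with, using a δ-specific antibody. Signal in the reduced 180 kDa band indicates uncleaved protein. Stop the run early enough to retain free δ, which appears around 25 kDa when tagged. A faint small band beneath a strong large one suggests only minor cleavage.

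Next, hold one aliquot overnight at 4 °C in 10 mM DTT and another without DTT. Desalt both and run linear-mode MALDI-TOF in sinapinic acid. Compare them with each other, since glycans spoil any comparison with sequence mass. Expect uncleaved protein to agree within about 0.1 kDa, and cleaved protein to lose the whole mass of δ.

If blot and masses disagree, repeat under denaturing conditions, because incomplete reduction can hide cleavage. Neither test gives a precise cleaved fraction.

For now, report both apparent sizes, say that they do not establish processing, and describe the protein as probably mostly uncleaved, possibly with a small cleaved fraction. You can say that this preparation did not detectably change current, but you cannot attribute that to the missing anchor.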